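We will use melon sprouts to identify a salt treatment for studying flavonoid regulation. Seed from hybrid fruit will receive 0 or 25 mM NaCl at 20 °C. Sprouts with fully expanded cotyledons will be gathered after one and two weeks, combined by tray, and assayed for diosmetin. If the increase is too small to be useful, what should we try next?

A small average change can conceal a large one in a subgroup, because everything else dilutes it. Yeast with faulty chromosome caps, for instance, can grow normally while a minority of cells suffers extensive DNA damage.

Here one week's sprouts could mask the other's, and you would abandon a dose that works. Melon cohorts picked at one stage can differ more than salt treatments do, and respond unequally, so separate them before raising the dose.

1. Sow enough for 0.1 g of dry tissue from each tray's smaller cohort.
2. Harvest around days 6 and 14, allowing salted trays an extra day or two, and exclude overgrown sprouts.
3. Weigh, freeze-dry and assay the cohorts separately.
4. Include cohort as a factor, and compare salt with control within each.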